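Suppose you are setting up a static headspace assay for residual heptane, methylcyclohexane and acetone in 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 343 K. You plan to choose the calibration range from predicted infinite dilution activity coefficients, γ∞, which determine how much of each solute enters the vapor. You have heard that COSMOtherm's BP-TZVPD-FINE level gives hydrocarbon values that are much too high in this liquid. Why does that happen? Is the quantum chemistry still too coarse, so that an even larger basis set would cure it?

The overestimate is real. FINE is high by about tenfold for heptane and four- to sixfold for cycloalkanes, so it predicts too much of both in the headspace. The cause has not been settled. The interaction model may limit accuracy more than the quantum chemistry does, and nothing here shows that a larger basis set would help. In fact, the least expensive level, BP-SVP-AM1, gets closest for hydrocarbons, although it underestimates them. BP-TZVP underestimates them more.

You can choose a level without knowing the cause.

1. Begin with BP-SVP-AM1 for the two hydrocarbons and FINE for acetone. FINE usually comes within about 30% for small ketones, so abandoning it altogether would sacrifice accuracy.
2. Gather measured γ∞ for two or three alkanes, two or three cycloalkanes and two or three ketones in this liquid or its closest relative. Different labs reach different results, so the starting choices need checking with your own setup.
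3. Predict those values at all three levels, regenerating the ions as well as the solutes. Use AM1 geometries followed by BP/SVP COSMO single points for BP-SVP-AM1. Each parametrization is fitted to a particular kind of input, and mixing files spoils the comparison.
4. Confirm that predictions and measurements count moles in the same way. When cation and anion are separate components, divide γ∞ by two for the ion-pair basis, unless the software has already done it. Missing or repeating this conversion can make the wrong level win.
5. Within each family, square ln(predicted/measured), average the squares and take the square root for each level. This treats equal factors above and below the truth alike, whereas percentages cap the penalty for low predictions at 100%. Do not rely on correct solute order, which survives large errors in magnitude.
6. Set each family's calibration range using the level with the smallest score, and keep the usual level if scores tie. If every level misses by more than the assay's working range allows, set the range from measurements on spiked vials.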